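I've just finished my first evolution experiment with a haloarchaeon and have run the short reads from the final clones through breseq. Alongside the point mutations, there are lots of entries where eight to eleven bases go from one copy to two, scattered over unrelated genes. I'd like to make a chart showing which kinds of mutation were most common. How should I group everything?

Give those entries their own category, "probable insertion-sequence insertions". Haloarchaea often carry active elements that duplicate targets of that size, and breseq can list the duplication while omitting the kilobase or so between the copies. Grouping them with small indels could badly distort your chart.

Length alone isn't proof, so inspect the clipped reads. Flanks running into opposite element ends support an insertion, while reads containing both adjacent copies and both flanks show a tandem duplication. Check representative sites by flanking PCR against the ancestor, then count each event once as confirmed or inferred.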